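A pH profile is supposed to reveal where an enzyme works best. For some fatty acid dioxygenases, however, an all-purpose buffer mixture suppresses activity by an unknown mechanism, and a tolerant enzyme appears fussy. Any ingredient that greatly outnumbers the molecules under study may shape their behaviour, whatever its intended job.

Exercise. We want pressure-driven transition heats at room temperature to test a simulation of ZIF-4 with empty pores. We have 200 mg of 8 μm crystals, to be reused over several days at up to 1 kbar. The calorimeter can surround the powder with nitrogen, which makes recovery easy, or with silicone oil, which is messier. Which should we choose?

Solution. The pressure fluid corresponds to the buffer, and the framework to the enzyme. Nitrogen crowds into the pores, so the heats would describe a gas-altered solid, and a correct simulation might be rejected. In ZIF-4 the signal shrinks, and changing fluid afterwards is unlikely to restore it. Hours of exposure, well under reported collapse pressures, leave the transition tens of kelvin higher, probably owing to retained gas, and much of the mass inactive, partly as a dense polymorph.

Choose the oil, which stays outside the pores and reportedly leaves ZIF-4 reversible to 4 kbar. Start with unexposed crystals, and extend the sweeps somewhat beyond 1 kbar, since the room-temperature transition in oil finishes just above that pressure. Any portion that does meet compressed nitrogen becomes a separate material, whose ambient transition and phase fractions must be measured again before its data are used.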